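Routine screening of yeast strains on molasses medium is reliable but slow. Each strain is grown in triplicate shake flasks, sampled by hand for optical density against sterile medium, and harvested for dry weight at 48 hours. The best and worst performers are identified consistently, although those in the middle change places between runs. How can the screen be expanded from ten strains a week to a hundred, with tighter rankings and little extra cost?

Move the primary screen into 24-well deep-well plates and keep flasks for the finalists. A hundred strains in triplicate, plus controls, fit in about 15 reusable plates.

- Use 2 to 2.5 mL per square well with breathable seals, at 30 °C and 250 to 300 rpm, in a humidified shaker.
- Prepare clarified medium from a single molasses lot, and inoculate from equally aged precultures at OD600 0.1, since uneven inocula can reshuffle close rankings.
- Randomize positions, put replicates on different plates, and score against a reference strain on every plate.
- Sample at about 16, 24 and 48 hours with a multichannel pipette, resuspending thoroughly. Dilute into the plate reader's linear range and use equally diluted medium as the blank.

First run ten known strains to check that plates reproduce your flask dry weight results. Thereafter, confirm only the top ten in flasks. The middle strains may be nearly identical, so report them as a tier, or repeat them on separate days if their order matters.

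If shaker space is short, 96-well deep-well plates at 0.5 mL work, but need faster shaking for adequate aeration. If growth rate matters more than yield, automated curves in a shaking plate reader are better. Flocculent strains are best compared by dry weight.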